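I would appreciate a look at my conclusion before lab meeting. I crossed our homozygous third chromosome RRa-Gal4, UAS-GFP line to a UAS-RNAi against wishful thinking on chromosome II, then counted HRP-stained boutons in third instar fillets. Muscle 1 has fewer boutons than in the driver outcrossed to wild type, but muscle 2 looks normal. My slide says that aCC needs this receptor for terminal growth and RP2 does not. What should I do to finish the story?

That slide could report RP2 as independent of the receptor when the RNAi barely reached it. Your larvae have one driver-GFP chromosome (D), which at this age typically labels aCC alone. Labeling of RP2, and of terminals on muscles 2, 9 and 10, is expected with two.

First, inspect GFP in your fillets. HRP-positive terminals lacking GFP on those three muscles would leave your RP2 result inconclusive, although weak or earlier Gal4 activity remains possible.

Next, repeat with the driver homozygous. Build RNAi/RNAi; D/D through double balancers, mate it to D/D, and dissect RNAi/+; D/D. Use larval markers to exclude any remaining balancers. Your controls must now be D/D too, so the old outcrossed set cannot be reused.

Pilot this genotype with GFP and HRP staining at your rearing temperature, recording the labeled fraction for each muscle. Support for the copy-number effect is qualitative, and not every lab sees it. Finally, verify receptor loss in each neuron separately and count only boutons traceable to that neuron. An unchanged RP2 terminal becomes informative only then.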